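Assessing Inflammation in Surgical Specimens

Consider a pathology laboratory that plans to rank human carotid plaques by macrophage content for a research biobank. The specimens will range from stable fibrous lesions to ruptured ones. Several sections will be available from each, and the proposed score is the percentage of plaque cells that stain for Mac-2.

Such a score could misrank specimens. In human coronary plaques, Mac-2 overlooks many CD68-positive cells, especially in unstable lesions. Carotid material needs its own check.

Apply both antibodies to the same section, with nuclear staining and matched IgG controls, and count the full cross section. Record CD68 content separately from the fraction of CD68-positive cells bearing Mac-2, and compare both across lesion types. CD68 is broader, but smooth muscle cells can acquire it, so it guarantees no macrophage total. Catalogue both values under their marker names.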